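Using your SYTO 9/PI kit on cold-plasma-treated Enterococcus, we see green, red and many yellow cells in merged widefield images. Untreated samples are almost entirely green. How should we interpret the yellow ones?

Yellow cells are most likely membrane-damaged, with PI entering without fully displacing SYTO 9, which may also persist at the cell rim. They may be dead or recoverable, so report them as a separate class.

1. Inspect the channels separately, since overlapping red and green cells in pairs or chains also look yellow.
2. Image single-stained and isopropanol-killed controls at identical settings. Red signal from SYTO 9 alone means bleed-through, while yellow killed cells suggest trying less SYTO 9 or more PI, though rims may remain.
3. Classify cells by background-subtracted red/green ratio, with thresholds from untreated and killed controls, because merged colour depends on display settings.
4. Plate on BHI agar with and without added salt, at a level untreated cells tolerate. Fewer colonies on salt indicate sublethal injury.

Green counts may overstate survival, since cells emptied of nucleic acids can keep that rim with nothing for PI to bind. This may not hold for Enterococcus, so check for hollow green rings, ideally by structured illumination microscopy, and count them as damaged.

Keep the interval between treatment and staining constant, as damage can continue after exposure.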